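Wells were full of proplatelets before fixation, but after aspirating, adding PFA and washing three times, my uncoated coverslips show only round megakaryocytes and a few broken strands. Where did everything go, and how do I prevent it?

Your proplatelets almost certainly went into the aspirator. They barely attach to bare glass, and each liquid change shears them or carries off the whole cell, leaving round cells and fragments behind.

Next time, coat the coverslips with fibrinogen at 100 micrograms/ml overnight at 4°C, rinse, and plate the megakaryocytes before they extend, so that proplatelets form in place. Poly-L-lysine is a good alternative if you want to avoid an integrin ligand. Avoid collagen I, which suppresses proplatelet formation.

Fix without removing the medium. Slowly run an equal volume of 8% PFA, warmed to 37°C, down the wall to give 4%, and leave it undisturbed for 20 minutes. Warmth matters because cold disassembles the microtubules. Then wash twice by hand pipette, always leaving enough liquid to cover the glass, since a passing meniscus strips cells off. Mount without pressing or sliding.

Follow one field in a test well after each step to see where any remaining loss occurs. If cells still lift, fix them in suspension, transfer with a wide-bore tip and spin onto poly-L-lysine coverslips at about 200 g for five minutes, accepting some distortion. Either way, photograph the live wells first and take your percentages from those images, because washing selectively loses the cells you want to count.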